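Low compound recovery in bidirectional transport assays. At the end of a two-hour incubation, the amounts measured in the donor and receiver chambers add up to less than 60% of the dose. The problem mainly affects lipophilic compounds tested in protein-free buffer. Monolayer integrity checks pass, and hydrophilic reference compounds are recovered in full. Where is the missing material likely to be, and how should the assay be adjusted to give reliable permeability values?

The missing compound is most likely adsorbed to the plastic and filter, or retained in the cells. Precipitation and degradation are less likely.

To locate it, run a cell-free insert alongside a monolayer, then extract the filters and emptied wells separately with acetonitrile or methanol.

- Loss without cells, recovered from the plastic, indicates adsorption. Use low-binding plates and tips, and sample directly into organic solvent, since collection plates also take up compound.
- Compound in the monolayer extract indicates cellular retention. Include it in the mass balance.
- A concentration drop after centrifuging the dosing solution indicates precipitation. Dose at 1 to 5 µM, with no more than 1% DMSO.
- A deficit remaining after extraction suggests instability or metabolism, so check stability in buffer and look for metabolites.

For routine use, add 4% BSA to the receiver in both directions, which reduces adsorption and draws compound out of the cells. Use 1% if protein complicates the analysis. Shake the plates, match calibration standards to the matrix, measure the actual starting donor concentration, and sample at 30, 60, 90 and 120 minutes. If donor losses persist, put BSA on both sides and calculate permeability from the measured unbound concentration.

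Aim for at least 80% recovery. Below that, standard Papp usually underestimates permeability and efflux ratios can mislead, so account for measured donor depletion and report recovery alongside each value.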